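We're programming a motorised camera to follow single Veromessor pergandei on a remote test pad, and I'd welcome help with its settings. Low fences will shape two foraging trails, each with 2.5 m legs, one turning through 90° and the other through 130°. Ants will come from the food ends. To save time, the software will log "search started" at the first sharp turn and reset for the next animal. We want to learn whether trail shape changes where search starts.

Remove the automatic reset, because it would discard the segment you most need. From a right-angle trail of this size, these ants turn roughly onto the inner leg's bearing and scatter only after a second turn. Their running position estimate, or path integration, triggers the switch even on bare ground. Expect it about half to three-quarters of the way to the bend, so don't filter turns by distance. Whether your 130° trail produces retracing needs checking.

1. Add a straight trail, and displace about 15 nestmates from each of the three routes to the same pad.

2. Survey every leg's homeward bearing, length and width. Allow ±arctan(half-width/length) around each bearing, and load the route into the tracker with capture and release points superimposed.

3. Track for five minutes, continuing past the second turn. Have the software start a new segment whenever a turn exceeds 60° and lasts at least 20 cm, computing its heading from that new start.

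4. Within each route, test every segment across ants, post-turn segments first. Use Rayleigh's Z = nr², where n counts ants and r is mean resultant length. Replace lost tracks, as small samples can conceal direction.

5. Where headings cluster, set their mean's 95% confidence interval against the bearings of the legs, bend and release point. Give its width too, because wide intervals fit several targets.

6. Compute atan2(eastward offset, northward offset) from each turning point to the mapped nest. Compare that with the ant's heading in a paired circular test to separate retracing from direct homing.

7. Compare routes. Headings that follow each inner leg support retracing, while a constant turn angle does not and could just be a way of finding the trail.

Let the software assign labels only after this analysis, logging route matches as reorientation and scatter or movement back towards release as probable search.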